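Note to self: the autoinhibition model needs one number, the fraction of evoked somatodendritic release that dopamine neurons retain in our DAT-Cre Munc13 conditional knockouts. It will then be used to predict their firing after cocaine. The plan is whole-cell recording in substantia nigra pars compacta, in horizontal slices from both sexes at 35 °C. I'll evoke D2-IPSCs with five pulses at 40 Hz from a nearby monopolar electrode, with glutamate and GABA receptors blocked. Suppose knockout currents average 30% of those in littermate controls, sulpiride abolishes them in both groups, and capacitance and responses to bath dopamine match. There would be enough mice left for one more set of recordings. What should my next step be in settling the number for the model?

The knockout current is 30% of control, but the model needs release from dopamine neurons specifically. Matching capacitance and bath dopamine responses argue against smaller cells or weaker receptor signalling. Temperature affects uptake, and the blockers alter network tone, but both are shared across groups. The train adds facilitation, so the number will apply to bursts, which is acceptable if I define it that way.

Sulpiride shows that the current passes through D2 receptors, but it would abolish that current whichever cell supplied the transmitter. DAT-Cre confines the deletion to dopamine neurons, which also means that neighbouring axons keep their Munc13. The electrode excites those axons too. Serotonin terminals are dense in the nigra and can take up and release dopamine, while noradrenergic fibres can release catecholamines that activate D2 receptors. Blocking glutamate and GABA receptors silences neither.

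A modest outside contribution in controls could therefore make up most of the knockout current. If it were 20 of the control's 100 units, true retention would be 10 out of 80, or about 13%. This is only a risk, but it matters for cocaine, because release from other cells would not fall as dopamine neurons slow down. The model would assign it the wrong feedback. More electrical recordings would merely sharpen the same ambiguous ratio.

Restricting stimulation to dopamine neurons removes these outside sources together, although an opsin can miss pulses or drive release through direct depolarisation.

I will hold the 30% as provisional and use the remaining mice to record light-evoked D2-IPSCs, expressing a fast Cre-dependent opsin in knockouts and DAT-Cre-positive controls and keeping the same train and conditions. That ratio will go into the model. My two checks are that neurons in both groups follow all five flashes, and that tetrodotoxin abolishes the D2 current. I am fairly confident that this is the right experiment, and I expect, with less certainty, a value below 30%.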